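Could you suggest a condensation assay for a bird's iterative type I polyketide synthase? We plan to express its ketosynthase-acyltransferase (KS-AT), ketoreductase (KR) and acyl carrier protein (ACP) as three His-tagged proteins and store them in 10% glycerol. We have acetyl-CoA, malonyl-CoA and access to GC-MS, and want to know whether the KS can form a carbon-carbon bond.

Your three proteins normally belong to one chain. Parts taken out of an assembly often interact weakly, because their neighbours used to position them. The protein Bcl-xL, for instance, stays folded without its membrane anchor but can stop inhibiting a calcium channel, possibly because nothing now holds it in place.

Your ACP will likewise lose the tether that keeps it near the KS, so you could mistake a working enzyme for a dead one. An excised ACP can be loaded normally by the AT yet give no product, whatever linker length or incubation you try. Naturally free-standing *E. coli* ACP can succeed in its place, although the evidence covers one bird enzyme and the explanation is unproven.

Run both carriers from the start, at matched concentrations of the holo form, and verify their loading and KS priming by mass spectrometry. Incubate 100 µM carrier, 5 µM each of KS-AT and KR, 50 µM of each acyl-CoA and 4 mM NADPH at pH 7.5 for three hours at room temperature. Release the product with KOH, acidify, extract, silylate and look for 3-hydroxybutyrate, alongside a no-KS control. If neither carrier works, suspect the KS fragment too and try the intact synthase.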